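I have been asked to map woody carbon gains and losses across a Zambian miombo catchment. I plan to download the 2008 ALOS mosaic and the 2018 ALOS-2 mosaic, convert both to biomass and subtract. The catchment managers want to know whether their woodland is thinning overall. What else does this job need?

That subtraction could mistake path stripes and a sensor offset for thinning, and experience says moisture won't fully explain the offset. I'll cross-calibrate on stable ground, then average four years per period, downweighting years whose path segments show anomalous change. Such screening is workable but isn't shown to beat plain averaging or moisture correction, so I'll keep any moisture correction that reduces stripes and false change. I'll report the screened map once path edges fade, known clearings remain and held-out stable sites shift less than under plain averaging.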